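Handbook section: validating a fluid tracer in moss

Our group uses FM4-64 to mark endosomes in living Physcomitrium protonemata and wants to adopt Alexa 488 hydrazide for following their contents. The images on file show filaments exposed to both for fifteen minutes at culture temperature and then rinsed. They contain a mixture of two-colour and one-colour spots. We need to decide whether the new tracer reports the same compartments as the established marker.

Do not reject the tracer on those images. Moss walls may pass dyes at different rates depending on charge and size, so vesicles that bud during a short warm exposure can miss one label. Step 2 matters most.

1. Cool the filaments in their medium on ice for ten minutes, so that endocytosis stops before any dye arrives.
2. Incubate on ice for 45 minutes in a mixture of 2 mM Alexa 488 hydrazide and 10 µM FM4-64. Both can then reach the membrane before vesicles form. A dye added at warming gets no such head start. Much less Alexa is hard to see, while much more raises wall background.
3. Rinse in ice-cold, dye-free medium, initially for ten minutes, to lower background. Expect the wall to keep some fluorescence.
4. Image one sample immediately. Its cytoplasm should lack puncta, showing that the cold block held.
5. Move the rest to room temperature for about 40 minutes to restart uptake. Confirm that they look healthy and that spare filaments resume growth.
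6. Image regions clear of chloroplasts, fast enough that moving particles coincide between channels.
7. Calculate, cell by cell, the number of spots with both labels divided by the number with Alexa. Keep this apart from Pearson's coefficient, which can be modest even when almost every spot has both.
8. Process warm-loaded filaments with an identical chase, so that chase time cannot explain a difference. Record a mismatch largely cured by cold loading as a probable staining or detection effect.
9. If mismatch remains, prolong the cold incubation until overlap stops rising, and examine detection limits. Only then consider different compartments.

These amounts and times are borrowed from Chara and must be established for moss. Support for the wall mechanism is thin, and the two loading treatments differ in length as well as temperature, so good overlap does not exclude some sorting. Shortening the pulse is unlikely to help, because the earliest vesicles pass unseen during loading and washing.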